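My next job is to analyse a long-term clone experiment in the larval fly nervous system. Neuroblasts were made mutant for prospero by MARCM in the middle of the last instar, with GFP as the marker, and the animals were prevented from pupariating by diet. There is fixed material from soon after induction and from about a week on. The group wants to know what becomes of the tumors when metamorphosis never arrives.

I should find the tumors with Miranda first and consult GFP afterwards. The mutation is permanent, but the label needs ongoing expression. A week into this extended larval life, the mutant neuroblasts will have settled into something like quiescence, and many will be Miranda-positive with no GFP left. Measuring green volume would understate the clones and could have me reporting a regression that never happened.

So I will image complete nerve cords and count all members of each continuous cluster of extra neuroblasts, including cells with nuclear Miranda. Controls of equal age and diet will show me where the normal, isolated neuroblasts sit. I will give totals with and without doubtful cells. At each time I will also work out f, the number of green cluster neuroblasts over the total.

If totals hold while f drops, the label has gone and the cells remain. Extensions and scarce phospho-histone H3 would support quiescence. If totals drop too, I must test for death and differentiation. Equating clusters with clones is still an assumption, so I will look for agreement with GFP in the early material and for no clusters without induction.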